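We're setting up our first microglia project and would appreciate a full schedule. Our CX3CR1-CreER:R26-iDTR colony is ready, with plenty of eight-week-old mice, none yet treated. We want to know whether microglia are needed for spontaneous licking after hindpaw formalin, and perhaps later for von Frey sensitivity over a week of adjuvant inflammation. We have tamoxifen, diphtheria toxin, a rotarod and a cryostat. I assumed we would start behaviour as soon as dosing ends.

The choice that matters most is to leave three days between the last toxin dose and the test. The usual pause after tamoxifen spares circulating monocytes and skin macrophages, yet dorsal root ganglion (DRG) macrophages are still destroyed. Since they can contribute to pain, next-day testing risks exaggerating the role of microglia. They are still depleted on day 2 but reach control numbers by day 3, whereas spinal microglia stay largely absent over days 2–4.

1. Give four intraperitoneal tamoxifen injections of 150 mg/kg, 48 hours apart. Put littermates lacking Cre through the same complete schedule.
2. Wait at least three weeks.
3. Give two toxin injections of 50 µg/kg, 48 hours apart. Call the second one day 0.
4. Start with a histology cohort, because the timing rests on limited cell-count evidence. Collect about six mice per point, before toxin and on days 2, 3 and 4.
5. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin. For each tissue, calculate ratio = density after toxin ÷ control density. Take the earliest day with DRG and skin close to one and cord still low. Expect day 3.
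6. In the behavioural cohort, confirm that rotarod performance and uninflamed mechanical and thermal thresholds match the toxin-treated littermates.
7. Inject formalin on the chosen day and record the following hour, so that induction and measurement both come after DRG recovery.
8. Collect cord, DRG and skin from these very mice and repeat the counts. Do this even if phase two falls and phase one holds, since removing macrophages can produce that pattern as well.

When you write up, explain that brain microglia are lost too and that newly returned macrophages may not behave normally. Using this schedule for von Frey hypersensitivity would be an extrapolation from short spontaneous responses. Your week-long adjuvant experiment would also overlap DRG depletion or microglial recovery, so it needs a complementary approach.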